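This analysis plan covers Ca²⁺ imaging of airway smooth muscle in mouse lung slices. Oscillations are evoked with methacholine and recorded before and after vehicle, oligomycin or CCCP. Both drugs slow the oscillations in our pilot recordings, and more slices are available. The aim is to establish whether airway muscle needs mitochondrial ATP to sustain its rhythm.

Shared inhibition cannot establish ATP dependence, because oligomycin can suppress oscillations by raising reactive oxygen species (ROS), while CCCP may act through depolarization. We will therefore repeat all treatments with and without 10 µM MitoTEMPO, a mitochondrial antioxidant, measuring total ROS and superoxide. Inhibition, 1 − after/before, will be compared between antioxidant conditions with mice as replicates.

Relief of oligomycin's effect alone will implicate ROS in that effect. If inhibition persists, we will verify ROS suppression and measure ATP. Findings from arteries differ among laboratories, so rescue must be established in our slices.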